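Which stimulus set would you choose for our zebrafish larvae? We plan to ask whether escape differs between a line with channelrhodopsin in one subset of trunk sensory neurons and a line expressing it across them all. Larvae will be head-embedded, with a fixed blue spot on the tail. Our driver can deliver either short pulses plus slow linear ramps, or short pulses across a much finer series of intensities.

A finer series tells you more about amplitude, but leaves the speed of onset unexplored. Where groups differ in which neurons are recruited, firing them all together may produce much the same output and mask the difference.

In your fish, a pulse might trigger a stereotyped escape in either line, leading you to decide that the additional neurons contribute nothing. I am extrapolating from mouse paw withdrawal, where gradual light separates lines that pulses leave looking similar. The mechanism there is uncertain, so I would not predict a direction in fish.

Choose pulses plus ramps, because waveform may determine whether you see a difference at all. Start with a 15 s ramp, and adjust it in a pilot so that the faster line responds early. Give every larva about seven identical ramps, well spaced and counterbalanced with pulses. Include opsin-negative siblings, since larvae can see blue light, and count missing escapes as censored. Then compare the lines on each larva's median latency and on its trial-to-trial variability, expressed as SD/mean.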